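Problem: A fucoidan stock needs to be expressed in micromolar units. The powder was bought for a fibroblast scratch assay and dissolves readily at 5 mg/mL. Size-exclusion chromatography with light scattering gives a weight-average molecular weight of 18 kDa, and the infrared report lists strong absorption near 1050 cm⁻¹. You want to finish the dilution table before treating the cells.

Confirm fucose and sulfate in this lot before converting or dosing. A powder with no detectable fucoidan can give a believable molecular weight, and even mannitol absorbs near 1050 cm⁻¹. Look for sulfate at 1210–1260 cm⁻¹, measure fucose by sugar chromatography after acid hydrolysis, and measure sulfur by combustion. Proceed if the results agree on a sulfated material rich in fucose. If either component is missing, replace the powder, because dialysis cannot recover an absent polymer. Meanwhile, record only the lot and mass concentration, marked "sold as fucoidan, identity unverified."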